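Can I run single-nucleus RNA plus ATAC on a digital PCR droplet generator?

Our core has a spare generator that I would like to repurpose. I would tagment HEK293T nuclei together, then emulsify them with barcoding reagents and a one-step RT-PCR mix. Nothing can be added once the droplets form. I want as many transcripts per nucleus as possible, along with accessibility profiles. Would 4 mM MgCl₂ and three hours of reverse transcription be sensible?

**Best answer**

Keep the magnesium, halve the incubation, and protect the ATAC side before you emulsify.

Both of your choices favor RNA at chromatin's expense. With tagmented nuclei, 4 mM MgCl₂ gives more transcripts than 2 mM, but a smaller share of ATAC reads lands in peaks (FRiP). Extending reverse transcription pushes the same way.

The main fix is two extra ingredients in the master mix. One is unamplifiable decoy DNA at 1 µM, meant to mop up residual Tn5. The other is an oligo complementary to the Tn5 adapter, blocked at its 3′ end, at 0.5 µM. Those are in-droplet concentrations, as is the 4 mM. Run reverse transcription at 42°C for 90 minutes and then cycle as usual.

For mouse fibroblast nuclei on one platform, the additives recover nearly all the lost FRiP at no cost in RNA. The complete recipe also gives usable HEK293T data, though how much it owes to the additives there is unsettled. Your generator is a further change, so build a check into its first run:

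1. Tagment a single batch and make six aliquots.
2. Run two at 2 mM, two at 4 mM, and two at 4 mM with decoy and blocker.
3. Downsample to matching depth and use a shared peak set.
4. Calculate FRiP and RNA UMIs per nucleus without discarding low-FRiP nuclei.

That tells you whether the additives help, but not how. Revived Tn5 plus priming from loose adapters is the leading explanation for the loss, and simple mispriming at higher magnesium is also possible.

Should all three conditions give the same FRiP within the spread of the duplicates, you don't need the additives for FRiP. Should they fail to reverse a drop, cut back the magnesium or the incubation. If they do reverse it, put them in every run.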